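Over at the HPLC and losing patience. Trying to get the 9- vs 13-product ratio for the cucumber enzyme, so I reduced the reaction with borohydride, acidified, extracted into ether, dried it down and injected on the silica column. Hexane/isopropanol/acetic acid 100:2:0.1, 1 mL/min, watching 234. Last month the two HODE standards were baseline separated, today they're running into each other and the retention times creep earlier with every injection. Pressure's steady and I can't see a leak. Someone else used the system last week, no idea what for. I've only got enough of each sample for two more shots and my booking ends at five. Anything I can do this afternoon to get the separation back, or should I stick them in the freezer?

It's probably recoverable today, but inject only standards for now. Most likely water or leftover polar solvent is deactivating the silica, either from last week's user or from wet ether extracts.

Make fresh mobile phase with dry solvents in a dry bottle, and check that the column and solvent channel are really yours. With the column off, purge the lines, loop and needle wash with isopropanol, using water first if buffer may have been left in. Reconnect and run isopropanol at 0.3 to 0.5 mL/min for 30 minutes, watching the pressure, then mobile phase at 1 to 2 mL/min for about 30 column volumes. Allow roughly two hours for a 250 by 4.6 mm column.

Inject the standards twice. If retention is steady but the peaks are still close, drop to 100:1:0.1 and re-equilibrate. If drift returns only after samples, they're carrying water, so evaporate them with a little ethanol under nitrogen. Redissolve in hexane or mobile phase and inject 20 µL or less.

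If you don't have baseline separation and matching retention times by four, freeze the samples under nitrogen in the dark, at -80 °C if possible. Reduced HODEs will keep for weeks, giving you time for a longer wash or another column.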